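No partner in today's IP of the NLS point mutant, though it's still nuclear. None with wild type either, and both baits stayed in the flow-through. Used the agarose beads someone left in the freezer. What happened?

The beads are the likely culprit. Freezing can damage agarose and inactivate the antibody or Protein A/G on it, and you don't know their history. Since both baits stayed in the flow-through, capture failed, and today's result says nothing about whether the mutant binds its partner.

Repeat with beads that have been kept at 4 °C and recently worked for someone. Use about 20 µl of slurry per 0.5 to 1 mg of lysate, with 1 to 2 µg of antibody if they aren't already coupled, and rotate for two hours in the cold. Check the label on the old tube too, since the wrong affinity resin, or Protein A with mouse IgG1, could give the same result.

If you have lysate left, test old and good beads side by side on wild type, and blot equal fractions of input and flow-through alongside the eluate. Today's flow-through will also do if you kept it cold, as the bait is still there.

If good beads fail too, try a fresh aliquot of an antibody validated for IP, and keep DTT at 1 mM or below and SDS out of the buffer. After that, suspect a buried epitope and change the antibody or tag position. Judge the mutant only once wild type brings down the partner.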